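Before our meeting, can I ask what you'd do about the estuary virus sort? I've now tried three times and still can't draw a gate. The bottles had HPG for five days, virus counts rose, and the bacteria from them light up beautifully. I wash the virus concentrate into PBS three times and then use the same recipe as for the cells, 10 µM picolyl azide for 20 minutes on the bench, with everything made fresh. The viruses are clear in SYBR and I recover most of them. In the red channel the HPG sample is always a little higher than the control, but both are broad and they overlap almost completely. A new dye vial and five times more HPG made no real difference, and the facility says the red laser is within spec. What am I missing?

My best bet is that the cell recipe gives viruses too much dye and too little time. A virion carries so little HPG that background and incomplete labeling, both harmless for cells, can hide it. I would work through these on one split sample before another sort.

1. Drop to 0.1 µM picolyl azide and click for six hours with 0.5 mM copper sulfate, 2.5 mM THPTA and 25 mM each of aminoguanidine and fresh ascorbate. Bubble the solutions with argon and use full, capped tubes in the dark at room temperature. Dilute dye should stick less, while excluding oxygen keeps the copper active and should help keep the DNA fit for sequencing. Six hours is a starting point, so compare 30 minutes, each with its own no-HPG control, and keep whichever widens the gap.
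2. You mention washing before the click but not afterward. Remove unreacted dye with a desalting column and three 100 kDa washes. Include undyed and copper-free controls. If the control's red signal falls on dilution, suspect free dye or coincident events. If it stays high, dye is sticking, so add 0.05% Tween 20 to the washes.
3. New viruses may be a dim minority among older ones. Plot red against SYBR and look for an excess tail, especially among larger particles.

Run an HPG-grown cultured phage alongside, because bacteria cannot show that single virions are detectable. If overlap remains, sort above the control's 99th percentile from both samples and compare their sequences, treating the result as enrichment. That is only worthwhile if the HPG sample puts several times more events in that gate.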